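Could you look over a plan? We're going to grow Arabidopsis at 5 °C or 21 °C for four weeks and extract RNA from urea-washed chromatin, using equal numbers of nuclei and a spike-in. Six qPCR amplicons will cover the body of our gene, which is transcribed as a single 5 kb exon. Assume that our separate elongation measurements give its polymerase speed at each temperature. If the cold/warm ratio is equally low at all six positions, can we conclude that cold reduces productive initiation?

Yes, if the drop remains once you allow for polymerase speed. A flat chromatin ratio can mislead when the amplicons lie in a long intron, where splicing may change without producing the expected slope. Your transcript has no intron, so there is no splicing change to overlook and the usual reading applies.

1. Treat the RNA with DNase, reverse transcribe it with random primers, and run your normal controls without reverse transcriptase.
2. Normalize each amplicon to the spike-in, correcting for primer efficiency.
3. Calculate cold/warm at each position, then average the six ratios within each biological replicate.
4. Convert that average to an initiation ratio. Nascent signal is proportional to F/v, where F is productive initiation rate and v is elongation speed. Therefore F(cold)/F(warm) = signal ratio × v(cold)/v(warm).

The last step matters most, because slower polymerases stay on the gene longer and give more signal per initiation event. Go ahead with chromatin RNA as planned, and report a speed-corrected ratio below one as reduced productive initiation.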